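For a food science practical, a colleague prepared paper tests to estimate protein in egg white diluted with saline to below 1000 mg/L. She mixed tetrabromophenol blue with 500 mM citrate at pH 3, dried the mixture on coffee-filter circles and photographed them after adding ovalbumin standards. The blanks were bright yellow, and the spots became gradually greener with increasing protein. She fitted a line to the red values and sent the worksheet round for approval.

The worksheet needs one more afternoon at the bench. A yellow blank does not show that the test is as sensitive as it could be. With this dye dried on filter paper, the conventional pH 3 can yield only a half to a third of the slope available at pH 4. Very strong citrate can reduce it further, and well-diluted egg white is unlikely to need so much.

She should dry 100 mM citrate at pH 4, then apply and dry 5 mM dye separately, which also helps sensitivity. Matching circles at pH 3 and 5 should be calibrated in the same sitting, in triplicate, with red values read after 15 minutes. She should choose on slope, linear range and detection limit, even if the winning blank is less yellow. She can then try weaker and stronger citrate, rechecking pH after a large change.

This guidance rests on limited work with bovine albumin, so ovalbumin on coffee filters may behave differently. Her own curves should decide, followed by a recovery check on spiked egg white dilutions.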